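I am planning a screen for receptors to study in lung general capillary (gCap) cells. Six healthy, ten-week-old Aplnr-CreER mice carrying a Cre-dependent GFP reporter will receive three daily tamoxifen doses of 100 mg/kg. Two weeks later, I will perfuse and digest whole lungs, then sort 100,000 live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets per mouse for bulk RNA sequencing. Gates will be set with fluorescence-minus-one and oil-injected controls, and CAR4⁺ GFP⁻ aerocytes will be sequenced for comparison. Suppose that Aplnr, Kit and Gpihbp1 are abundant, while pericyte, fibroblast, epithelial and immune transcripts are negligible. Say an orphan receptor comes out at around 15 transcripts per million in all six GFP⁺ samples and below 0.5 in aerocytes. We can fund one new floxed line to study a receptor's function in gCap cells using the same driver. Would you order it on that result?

Fifteen transcripts per million in all six mice is well above noise, so I would believe that the receptor is expressed in what you sorted. Your gating controls deal with background fluorescence and recombination without tamoxifen, and the negligible pericyte, fibroblast, epithelial and immune transcripts make those cells unlikely sources. Although gCap cells can become aerocytes, few should do so in two weeks in a healthy lung, and your aerocytes barely express the receptor anyway.

But which endothelial cells are in that tube? CD31 is also present on arteries, veins, lymphatics and the systemic vessels around the airways, all of which enter a whole-lung digest. Only the driver keeps them out. Aplnr distinguishes gCap cells from aerocytes well, but nothing you describe shows that it is silent in all those other vessels. With three substantial tamoxifen doses, even modest expression could switch the reporter on permanently, making such a cell as green as any gCap cell. Oil-injected mice would not reveal that. Abundant Aplnr, Kit and Gpihbp1 tell us that gCap cells dominate, and would look much the same if a few percent were something else.

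A few percent is enough here. If venous cells supplied 3% of the RNA and expressed the receptor at 500 transcripts per million, you would get your 15 with none in gCap cells. The result would repeat in every mouse, because the labeling would repeat, and the aerocytes would still be negative. Using the same driver for the knockout would then delete the gene in those venous cells. You could spend your only line finding nothing, or finding a real phenotype and attributing it to the wrong vessels.

The receptor may well be in gCap cells, but I would not order yet. I would first run fluorescent in situ hybridization for it alongside Kit and the GFP reporter, on sections that include alveoli, larger vessels and airways. If the transcript is spread through gCap cells, with little in other labeled endothelium, those few weeks will have justified the mouse.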